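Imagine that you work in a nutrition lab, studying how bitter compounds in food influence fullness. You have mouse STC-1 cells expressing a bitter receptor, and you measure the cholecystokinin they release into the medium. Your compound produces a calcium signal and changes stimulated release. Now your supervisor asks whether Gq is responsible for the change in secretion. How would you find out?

Many of you will suggest stimulating with forskolin and IBMX, then blocking Gq with YM-254890. On the whiteboard, those pathways look separate. Yet in another gut line, GLUTag, YM suppresses forskolin/IBMX-driven GLP-1 release without the receptor being there at all. Even 100 nanomolar does it, and we don't know why. Think about the arithmetic. If an agonist doubles release and your inhibitor halves everything, you land back where you began and announce a complete block of a perfectly functional receptor.

So your big decision is the stimulus. In GLUTag, YM spares the response to 300 nanomolar PMA, a phorbol ester that activates protein kinase C downstream of Gq. Will that hold for your cells and your hormone? Evidence from one line cannot promise it. Try PMA, 50 millimolar potassium chloride, and forskolin/IBMX, each with and without YM, and pick one that is untouched.

Next, find the smallest YM dose that nearly eliminates your agonist's calcium signal. Begin around 100 nanomolar, given 15 to 30 minutes ahead, and make sure 15 millimolar potassium chloride still raises calcium.

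Now measure secretion at rest, with stimulus, and with stimulus plus agonist. Do all three with and without YM, in cells with and without the receptor. Is the stimulus still spared? Can you still see the agonist working? PMA can obscure inhibitory effects, so fall back on potassium chloride if necessary. If only forskolin/IBMX shows the effect, you'll need genetic confirmation.

Within each pretreatment, divide release with agonist by release with stimulus alone, subtract one, and multiply by a hundred. Repeat independently, and look at the raw numbers too. If YM pulls that percentage toward zero, you have support for Gq.

Finally, test Gi/o alongside, using overnight pertussis toxin at 100 nanograms per milliliter. Check that it spares your stimulus and relieves inhibition by one micromolar somatostatin.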